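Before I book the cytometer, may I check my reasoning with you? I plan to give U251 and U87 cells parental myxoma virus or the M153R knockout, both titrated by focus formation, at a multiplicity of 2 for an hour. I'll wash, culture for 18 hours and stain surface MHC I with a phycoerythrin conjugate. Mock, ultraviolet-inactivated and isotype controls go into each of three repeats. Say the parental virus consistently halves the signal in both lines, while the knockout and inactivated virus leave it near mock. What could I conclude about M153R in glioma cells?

If I imagine this result later proving misleading, the step I would go back to is infection itself. Mock, inactivated virus and isotype controls cannot tell me how many cells the knockout infected, and focus titres measured on another cell line need not transfer exactly to glioma cells.

How unequal would infection have to be? A multiplicity of 2 ideally reaches about 86% of cells. To halve the mean signal, the parental virus would then remove roughly 60% from each infected cell. If the knockout kept that ability yet left the signal within 10% of mock, it could be infecting only about a sixth of the cells, which means a roughly tenfold lower effective dose. A twofold titration error would still give an obvious fall. M153 is an immune evasion protein with no expected role in entry, both stocks are titrated for infectivity, and both lines are permissive, so I find such a shortfall across every repeat unlikely. A viral antigen stain or reporter would confirm this cheaply.

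I also wonder whether host shutoff or cell damage could lower MHC I nonspecifically, but the knockout should share those effects. An unrelated mutation in the knockout is possible, although it would have to mimic precisely the expected loss of M153, a membrane ubiquitin ligase that promotes MHC I internalisation and degradation. That is a much less economical explanation.

I would book the cytometer. With that result, you could conclude that M153R is required for most or all of the roughly 50% loss of surface MHC I in infected U251 and U87 cells at 18 hours, and that the inactivated virus control points to a need for viral gene expression. Whether M153 is sufficient alone, or changes killing by T cells or natural killer cells, would take separate experiments.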